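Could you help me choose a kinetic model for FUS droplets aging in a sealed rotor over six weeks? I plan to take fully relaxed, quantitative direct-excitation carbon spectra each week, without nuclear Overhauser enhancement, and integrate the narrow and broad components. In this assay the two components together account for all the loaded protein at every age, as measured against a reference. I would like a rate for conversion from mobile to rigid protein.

Treat the two fractions as complements. That assumption can fail with INEPT and cross-polarization, whose efficiencies depend on motion. For one FUS fragment, INEPT grows over weeks even though solid has formed, a result that varies among labs and that INEPT users should test for themselves.

Your direct-excitation areas count carbons, and their constant total is measured. Calculate the rigid fraction as R = broad/(broad + narrow). Start with R(t) = R∞ − (R∞ − R₀)exp(−kt), inspect the residuals, and use 1 − R for the mobile fraction, with one shared rate.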